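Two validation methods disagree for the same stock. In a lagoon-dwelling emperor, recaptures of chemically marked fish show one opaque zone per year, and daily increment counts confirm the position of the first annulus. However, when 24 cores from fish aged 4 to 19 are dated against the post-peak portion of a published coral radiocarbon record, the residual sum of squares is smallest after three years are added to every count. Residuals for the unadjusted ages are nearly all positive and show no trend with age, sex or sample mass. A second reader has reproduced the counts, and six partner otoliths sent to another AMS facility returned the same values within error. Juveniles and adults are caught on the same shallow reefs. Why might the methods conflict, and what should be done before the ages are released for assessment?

Most likely the counts are right and the coral does not represent the lagoon. Shallow water with a long residence time takes up more atmospheric bomb carbon and can stay enriched relative to the open coast, though the setting alone won't tell you the sign of an offset. On a decline of 2 to 3‰ a year, an excess of only 6 to 9‰ makes every fish look three years older. Missed outer zones would give residuals that grow with age, and your daily counts argue against a constant error at the first annulus.

The other serious candidate is a reporting mismatch, which a second AMS facility would not reveal. A misdated coral is less likely. I would work in this order:

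1. Recalculate cores and coral from fraction modern as age-corrected Δ14C. Uncorrected values for cores formed between 2000 and 2020 are about 6 to 9‰ too high, enough to explain everything.
2. Check where the coral grew, why it was sampled, how its bands were dated and whether it spans your hatch years. A colony chosen to record runoff or upwelling can give a tight regression and still sit above or below local fish. Compare another regional record, especially if you extrapolated.
3. Analyze five to ten otoliths from young-of-year or yearling lagoon fish, ideally archived over several years covered by the coral. This is the deciding test, because their formation dates are known. The same positive residual in these fish puts the problem in the reference.
4. If the offset is confirmed, adjust the reference using those juveniles and rerun the age-shift analysis, bootstrapping the uncertainty in both. Don't estimate the correction from the 24 disputed cores, because on a straight decline a water offset and an age shift are indistinguishable.
5. If the juveniles match the coral, revisit the earliest zones and check that the marked fish included young ages.

If juveniles are unavailable, mill material from the edges of archived adult otoliths or outside the chemical mark, dating each sample to the midpoint of the years it averages.

Unless these checks reveal missed zones, release the ages unadjusted. State the age range validated by marking, report the radiocarbon offset, and offer the extra three years as a sensitivity run if it remains unresolved.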